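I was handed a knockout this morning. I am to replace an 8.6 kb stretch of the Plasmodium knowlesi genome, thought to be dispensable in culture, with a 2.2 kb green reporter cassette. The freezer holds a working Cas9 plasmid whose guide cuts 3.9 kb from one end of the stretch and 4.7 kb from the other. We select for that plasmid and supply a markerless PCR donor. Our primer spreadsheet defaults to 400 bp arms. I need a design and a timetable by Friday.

My first instinct is to add a guide, since I would expect editing to collapse that far from a cut in mammalian cells. But this parasite lacks canonical end joining. Once cut, it generally repairs from my donor or dies, so the repaired parasites should only have to rival the few that escape cutting. Poor repair can still leave a well-edited culture.

The thing to change is the spreadsheet default. Beside a cut, 400 bp is almost as good as 800 bp. Near 5 kb, I should expect something like one in seven edited with the shorter arms and one in two with the longer. That is a large gain for a few different primers.

First, I will keep the freezer guide, since both boundaries are within 5 kb of it. I would have no basis for these estimates further out.

Second, I will amplify 800 bp flanks and join them to the cassette one after the other, using nested primers. That makes 3.8 kb, comfortably below the roughly 6 kb at which falling yield would send me to a plasmid donor.

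Third, I will book two to three weeks from transfection to 1% parasitaemia. I should not worry if the 9 to 12 days typical of nearby arms pass quietly.

Fourth, I will score the green fraction, p, only after recovery. Free donor can glow early on, and I cannot read p from a junction band or the recovery date.

Fifth, I will screen no fewer than ln(0.05)/ln(1 − p) clones for 95% odds of a hit. At one half that is five, so I will pencil in twelve.

Last, I will require both junctions and absence of the deleted sequence, because wild type tends to linger.

On Friday I should say that the forecast has slim support until I have my count. If the knockout slows growth, it will probably be rarer, and I should clone earlier.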